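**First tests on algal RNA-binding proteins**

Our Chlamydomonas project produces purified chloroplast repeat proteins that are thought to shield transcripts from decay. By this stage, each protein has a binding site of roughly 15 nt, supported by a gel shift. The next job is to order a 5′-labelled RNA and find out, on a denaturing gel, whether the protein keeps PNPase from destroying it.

1. Leave only 0–1 nt between the site and the 3′ hydroxyl. Given a tail to start on, PNPase may dislodge an untested protein.
2. Include a tailed RNA for comparison, because this advice rests on one yeast protein and findings elsewhere vary.
3. Preincubate, digest and divide intact signal by that with protein alone, which corrects for contaminating nucleases. Expect no size change.
4. Titrate the protein and include BSA and nonbinding RNA, to exclude nonspecific survival.
5. Reserve mapping for Dis3 on a separate tailed substrate, since locating an edge requires trimming.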